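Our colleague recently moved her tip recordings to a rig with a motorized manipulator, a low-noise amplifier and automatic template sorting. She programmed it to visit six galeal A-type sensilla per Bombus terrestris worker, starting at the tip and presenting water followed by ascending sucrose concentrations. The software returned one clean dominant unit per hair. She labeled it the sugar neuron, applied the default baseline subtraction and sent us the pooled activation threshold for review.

The threshold needs redoing with sensilla 1–3 from every worker. Sensilla 4–6 fire more to water, and those spikes land in the sugar unit's cluster. They may even come from the same cell, so better electronics offer no assurance. Because solutes suppress water firing, baseline subtraction can erase real sugar responses and raise the threshold. Adding position as a covariate has the same weakness.

She should exclude 4–6 and retest each concentration against water, correcting for multiple comparisons. As the evidence on position is sparse, she should also plot her blanks hair by hair.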